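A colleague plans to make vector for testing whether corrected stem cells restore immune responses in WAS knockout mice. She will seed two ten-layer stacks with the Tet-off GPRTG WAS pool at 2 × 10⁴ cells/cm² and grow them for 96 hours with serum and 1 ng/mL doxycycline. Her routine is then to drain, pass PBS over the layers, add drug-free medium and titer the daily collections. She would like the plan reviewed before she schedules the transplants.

Delete the PBS step, and put doxycycline-free medium straight into the drained stacks. It is there to prevent leftover drug from delaying production, but this pool switches on with medium changes alone. Rinsing costs infectious vector over the run and widens the differences between stacks, which makes it harder to count on enough for a whole transplant cohort. Pouring more carefully is no assured fix, since it remains unclear whether physical disturbance causes the loss.

The seeding density and growth period are right. After induction, she should feed daily, send the 24-hour medium to waste, and begin saving harvests at 48 hours. She should size the cohort from the transducing units in the finished lot.

A later move to a fixed bed would need a fresh review, because swapping that vessel's contents is effectively a wash. The tentative picture there is that swapping wins over about three harvests and perfusion alone wins over seven.

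For these two stacks, the plan should go ahead with the rinse removed.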